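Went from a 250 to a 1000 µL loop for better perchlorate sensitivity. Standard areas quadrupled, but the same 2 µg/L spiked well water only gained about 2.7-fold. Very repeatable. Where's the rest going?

Most likely it's being smeared into the baseline by the well water's own salts. You now load four times as much sulfate, chloride and bicarbonate, which can broaden perchlorate and put it on a larger matrix tail, so the integrator misses part of it. Clean standards focus at the head of the column and scale properly. Not every system suffers this, so check yours.

Overlay the sample and standard at 1000 µL, looking for a wider, earlier peak or a baseline that cuts off its edges. Make sure you're comparing areas. To confirm, dilute the spiked water fourfold and inject 1000 µL. That's the same load as the original 250 µL injection, so getting the original area back points to matrix loading. If it's still low, check that the samples get the same draw volume as the standards, with enough to overfill the loop.

The easiest fix is to try 500 µL, which may give nearly as good a signal-to-noise ratio with better recovery. Aim for 85–115% on a spike at your decision limit. To keep 1000 µL, use barium, silver and hydrogen form cartridges in series, checking a blank and a low spike through them. Standard addition can undercorrect, since larger peaks lose proportionally less, so use matrix-matched calibration for a few samples, while a higher-capacity column suits routine work. Until it's sorted, clean-water calibration will make these samples read roughly a third low at 2 µg/L and probably worse below that, so a result just under a limit may be an exceedance.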